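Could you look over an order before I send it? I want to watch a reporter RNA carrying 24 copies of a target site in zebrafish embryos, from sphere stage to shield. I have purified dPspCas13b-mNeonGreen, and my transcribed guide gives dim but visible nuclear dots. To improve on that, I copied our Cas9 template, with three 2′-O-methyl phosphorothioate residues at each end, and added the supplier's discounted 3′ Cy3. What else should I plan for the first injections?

Change the order first. Your guide's 3′ end is the direct repeat that PspCas13b has to recognize, and Cy3 in that position could cost you even the dim dots you have now.

Ask for HPLC-purified 5′-Cy3-spacer-repeat-3′-OH with a fully native repeat. Keep the three protected residues at the 5′ end if you like, although the dye there improves signal-to-noise by itself. Drop the 3′ protection. It has not been shown to be harmful on its own, but you won't need it to reach shield stage.

Premix protein at 5.6 µM and guide at 8.4 µM, include the reporter plasmid at 50 ng/µL, and deliver about 1 nL into one-cell embryos. The warning about the repeat comes from limited testing, so judge your design against siblings given unmodified or non-targeting guide.

Count nuclear dots in mNeonGreen, leaving out large nucleolar clumps, and verify them by single-molecule FISH. A red embryo tells you only that the injection worked. If background is high, resist adding protein, since more dPspCas13b makes it worse.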